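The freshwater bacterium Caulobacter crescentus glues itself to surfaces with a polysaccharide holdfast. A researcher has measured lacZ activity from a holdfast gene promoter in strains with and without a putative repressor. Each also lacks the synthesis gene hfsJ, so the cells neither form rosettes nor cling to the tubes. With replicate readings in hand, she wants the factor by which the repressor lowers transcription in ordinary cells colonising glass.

Let wild-type activity be A. Removing the repressor multiplies it by R, the quantity sought. Removing hfsJ multiplies it by D. Removing both may contribute a further factor I, which equals one only when the mutations act independently on this scale.

The four strains therefore give A, AR, AD and ARDI. Her comparison is ARDI/AD = RI. The shared deletion's own effect has cancelled, but the interaction remains. If R is near one and I is near two, she sees twofold repression that ordinary cells lack. Replication only estimates RI more precisely.

To isolate R, she must measure AR/A, using holdfast-producing strains with the same single-copy reporter under the glass-colonisation conditions. She should pool attached and free cells, disperse them, and check biomass by protein if rosettes persist. She reports R with a confidence interval and the absolute difference.

Growing all four together also gives I, the deficient pair's ratio divided by the intact pair's ratio. Evidence for such interactions is thin and comes from another species, so I must be measured for Caulobacter.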